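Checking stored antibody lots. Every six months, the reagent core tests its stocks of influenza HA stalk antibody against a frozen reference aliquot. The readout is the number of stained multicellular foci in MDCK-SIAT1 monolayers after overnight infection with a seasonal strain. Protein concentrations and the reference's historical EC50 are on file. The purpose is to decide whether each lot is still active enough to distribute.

A focus count reflects both entry and subsequent spread. Stalk antibody can owe most of its measured potency to the period after entry, so supplying it only with the inoculum can make a sound lot appear about ten times less active.

1. Infect 24-well monolayers for one hour at 37°C, targeting 30 to 60 foci per well so that they remain countable.
2. Replace the inoculum with 0.5% Avicel containing antibody at final strength. This step matters most, because antibody must be present during replication. Bracket the expected EC50 with eight threefold dilutions of both lot and reference.
3. Stain nucleoprotein after 16 to 20 hours. Score only clusters of five cells or more, since counting lone cells hides blocked spread.
4. Compute inhibition as 100 × (1 − treated / untreated), fit against log dose, and compare EC50s. Record timing and cluster threshold, because both affect the value.
5. Omit preincubation only after triplicate overlay-only curves match continuous exposure, with a washout arm alongside. The shortcut has little evidence behind it and needs confirming for each antibody and subtype.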